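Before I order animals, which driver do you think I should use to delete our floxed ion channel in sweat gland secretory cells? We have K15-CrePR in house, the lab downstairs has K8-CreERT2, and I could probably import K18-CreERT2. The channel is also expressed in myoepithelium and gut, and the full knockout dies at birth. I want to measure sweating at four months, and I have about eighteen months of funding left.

I'd use the K8-CreERT2 from downstairs. It should hit secretory cells and spare myoepithelium, whereas K15-CrePR risks patchy deletion that leaves sweating intact and, in adults, also hits myoepithelium. Inducing K15-CrePR at postnatal days 5 to 9 may spare that layer, but this varies, needs a reporter check, and removes the channel while glands are developing. K18 offers little advantage for the import delay.

The catch is that K8 is also active in gut. Try topical 4-hydroxytamoxifen on the paws at about eight weeks, prevent licking while it dries, and monitor weight. Systemic tamoxifen is the fallback if deletion is poor and gut loss proves tolerable.

Start crossing now, since two generations plus aging takes nine or ten months. Meanwhile, use a tdTomato reporter to check coil, duct, myoepithelium and gut, reconsidering K18 if coverage is poor. Confirm channel loss in the final cohort, with treated Cre-negative littermates as controls.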